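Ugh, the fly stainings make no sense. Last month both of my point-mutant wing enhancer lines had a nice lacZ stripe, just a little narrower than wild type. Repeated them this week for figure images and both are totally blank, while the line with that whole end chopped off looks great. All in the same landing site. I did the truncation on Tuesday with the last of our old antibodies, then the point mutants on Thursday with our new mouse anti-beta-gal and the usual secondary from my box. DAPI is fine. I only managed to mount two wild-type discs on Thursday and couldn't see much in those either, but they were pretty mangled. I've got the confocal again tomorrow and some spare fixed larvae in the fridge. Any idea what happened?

I suspect your usual secondary doesn't recognize the new mouse primary. If the old anti-beta-gal was rabbit or chicken, you may have used the matching secondary out of habit. Thursday's wild type seemed blank too, so this looks like a failed staining, with no reason yet to doubt last month's result.

Check the tube labels now. If they're mismatched, use an anti-mouse secondary. If it already is anti-mouse, check that it suits the primary's isotype and your imaging channel. The next suspect is the new primary's dilution, since hybridoma supernatants often need about 1:20 to 1:100, versus around 1:1000 for purified antibody. Failing that, borrow a proven primary and secondary.

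Dissect the spare larvae today and stain all the genotypes side by side, with plenty of wild type. Block for 30 minutes and leave in primary overnight at 4°C. Tomorrow, wash three times for 15 minutes, give them two hours in secondary at about 1:500 at room temperature, wash again and mount. Allow four hours before your slot, and keep a few larvae back. Image wild type first and hold those settings.

If the secondary was wrong, Thursday's discs may be rescuable too, as the primary should still be bound. Float off the coverslips in PBS, wash well and add anti-mouse.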